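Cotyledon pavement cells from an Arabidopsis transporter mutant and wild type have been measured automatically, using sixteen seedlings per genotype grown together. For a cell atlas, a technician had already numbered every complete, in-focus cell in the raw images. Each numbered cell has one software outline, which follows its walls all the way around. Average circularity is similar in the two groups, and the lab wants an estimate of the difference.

Let f(c) be the distribution of circularity, c = 4π × area / perimeter², among eligible cells. Let p(c) be the probability that such a cell is successfully outlined. The exported distribution is then

g(c) = p(c)f(c) / ∫p(u)f(u)du.

When software misses highly lobed cells, p falls at low c. This removes the tail that would distinguish a more-lobed mutant, and an independently selected, hand-traced sample is needed to check an apparent match.

Here, every cell in the technician's inventory has a correct outline. Thus p = 1 throughout, the denominator is 1, and g = f. The exported values can be analyzed directly.

Average circularity within each seedling. From those seedling averages, calculate each genotype's mean m and variance s². The difference is D = m₁ − m₂, and its standard error is SE = √(s₁²/16 + s₂²/16). Report D ± t × SE, using the 95 percent critical value with Welch's degrees of freedom. An interval that excludes biologically meaningful differences supports the conclusion that circularity is effectively unchanged.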